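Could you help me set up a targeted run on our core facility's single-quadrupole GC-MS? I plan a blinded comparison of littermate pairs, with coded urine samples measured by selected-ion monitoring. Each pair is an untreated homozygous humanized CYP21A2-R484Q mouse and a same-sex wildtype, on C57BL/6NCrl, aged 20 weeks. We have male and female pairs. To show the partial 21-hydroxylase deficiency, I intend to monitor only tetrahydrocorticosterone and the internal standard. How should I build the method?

Change the target list first, because selected-ion monitoring records only the ions you request. In these mice, tetrahydrocorticosterone can be undetectable in wildtype males, leaving you with an assay that separates only the female pairs. Nobody knows whether males excrete little or whether sensitivity or recovery falls short, so do not count on a more sensitive acquisition to fix it.

Your main target should be a tetrahydroprogesterone carrying three extra hydroxyl groups. Progesterone builds up behind the impaired enzyme, and this metabolite rises in mutants of either sex.

1. Collect each animal's urine for 24 hours in a metabolic cage. Record the volume and store it at −80 °C.

2. Set aside an unblinded pilot of three or four mutants and three or four wildtypes of each sex. Prepare them identically with the facility's urinary steroid procedure, including the internal standard.

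3. Acquire the pilot in full scan, and normalize to creatinine or 24-hour output.

4. Within each sex, compare the hydroxylated metabolite, pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. If a conventional metabolite has an authentic standard and separates genotypes equally well, choose it. If only the hydroxylated compound works, adopt it. If nothing works, inspect other mutant-enriched peaks or move to plasma progesterone.

5. Take retention windows, quantifier ions and qualifier ions from your own spectra. Drop tetrahydrocorticosterone for any sex whose wildtypes lack a detectable peak.

6. Validate the targeted method in new animals, then run the coded pairs. Finish integration before unblinding, and analyse the sexes separately.

7. Report the hydroxylated compound's structure as tentative, since another isomer is possible. Present group differences, because there is no established diagnostic cutoff, and make no claim about male glucocorticoid output from this urine panel.

Book the full-scan session first, and plan the targeted run around the progesterone metabolite, with tetrahydrocorticosterone supporting it in females.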